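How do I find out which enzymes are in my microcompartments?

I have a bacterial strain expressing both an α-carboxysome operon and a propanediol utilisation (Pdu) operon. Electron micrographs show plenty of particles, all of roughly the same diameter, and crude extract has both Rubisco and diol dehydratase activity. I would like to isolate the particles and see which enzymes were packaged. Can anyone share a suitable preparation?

You need two preparations, so divide the culture before lysis. Despite their similar size, these compartments need not co-purify. Each standard procedure can recover its own enzyme with no detectable activity from the other, hiding a whole population. The reason is unknown, so keep both recipes unchanged rather than blending them.

Treat the carboxysome half as follows.
1. Wash in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃).
2. Resuspend in TEMB with 10% CelLytic B and protease inhibitors. Sonicate twelve times for 30 seconds, resting 30 seconds between bursts.
3. Remove debris at 12,000 × g for 10 minutes. Pellet at 47,000 × g, trying 30 minutes.
4. Resuspend in TEMB and run a 10–50% sucrose gradient at 105,000 × g for 30 minutes. Immunoblot to find the particles, usually near 40%.

Treat the Pdu half as follows.
1. Wash twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
2. Combine that buffer 2:3 with B-PER II. Per 400 mL culture, use 25 mL with 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Shake gently at room temperature for 50 minutes.
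3. Clarify at 12,000 × g for 10 minutes and pellet at 20,000 × g for 20 minutes.
4. Wash with the buffer-detergent mixture. Resuspend in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Clear with three one-minute spins at 12,000 × g.

Now assay both enzymes in both preparations, blot for both shell families and inspect integrity by electron microscopy. Expect mixed shells with mostly separate cargo. Trace any missing enzyme through the lysate and discarded fractions before calling it unpackaged. Use two-colour imaging of intact cells to look for particles carrying both cargoes.

This behaviour is established only for this pair in Salmonella, so check selectivity and carry-over in your host by putting single-operon strains through both procedures.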